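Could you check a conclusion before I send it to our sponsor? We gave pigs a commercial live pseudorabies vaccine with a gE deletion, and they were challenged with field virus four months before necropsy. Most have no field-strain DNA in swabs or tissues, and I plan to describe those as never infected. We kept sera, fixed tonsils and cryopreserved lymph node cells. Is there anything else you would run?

Yes, because a pig can contain an infection and later test PCR-negative. Look for gE, which your vaccine cannot supply. Besides routine gE serology, measure node T cell responses to gE peptides absent from the vaccine, subtracting unstimulated background, and stain the tonsils for gE.

Give pigs with only reproducible traces their own row, "probable controlled or cleared infection", between the overt cases and those negative throughout. Describe the latter as showing "no evidence of infection". Support for these cell and tissue tests is thin, so check for false positives in vaccinated pigs that were never challenged.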